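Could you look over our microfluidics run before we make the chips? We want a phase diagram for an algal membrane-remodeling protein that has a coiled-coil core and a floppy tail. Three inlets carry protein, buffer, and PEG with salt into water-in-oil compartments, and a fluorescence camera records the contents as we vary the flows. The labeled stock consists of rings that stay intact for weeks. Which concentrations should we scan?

Settle what enters the protein inlet before choosing ranges. Those durable rings may have their tails bound up, and you could fill the whole diagram with clumped rings while missing subunits that condense.

First, off the chip, find the least urea that dissociates the rings, using light scattering, and confirm by circular dichroism that the coiled coil survives. If it doesn't, skip urea and rely on an interface mutant that cannot form rings.

Second, load protein already dissociated, because it should not first meet urea at the junction with PEG. Put the chosen concentration, say 3 M, in all three aqueous syringes. Every compartment then has the same urea whatever the flow ratio.

Third, scan roughly 2 to 40 µM protein around 100 mM NaCl and 10% PEG, treating these as first guesses. Classify the objects inside each compartment by shape, since aggregates are bright too, and test fluidity separately.

Finally, run the interface mutant with no urea anywhere. Condensates there indicate that freeing the subunits is what matters. Build your final diagram from that run, as urea probably understates condensation.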